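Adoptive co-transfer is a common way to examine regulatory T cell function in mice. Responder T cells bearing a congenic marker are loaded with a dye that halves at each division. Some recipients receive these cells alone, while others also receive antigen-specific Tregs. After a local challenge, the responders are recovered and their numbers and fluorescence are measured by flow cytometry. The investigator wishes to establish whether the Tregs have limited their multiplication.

The essential precaution is to sample several organs on successive days. Divided responders normally emigrate from the draining node, and Tregs appear to detain them. Tregs may also begin dividing about a day after responders. One early node sample can therefore contain more responders, with greater dye dilution, in a suppressed animal.

1. Run a pilot with responders alone to locate early division, arrival in the spleen and the fall in node counts.
2. Harvest both groups daily across that window, taking days 3, 4 and 5 as the starting plan. Allow at least three to five mice per group per day.
3. Collect the draining node, spleen, a non-draining node and, if practical, the antigen-bearing tissue. Determine absolute responder numbers in each, excluding transferred Tregs.
4. Compare dye profiles for every site and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i and undivided cells are generation zero. It cannot correct for emigration. Omit it if divided or undivided cells are too few to fit. Resolution ends by about nine divisions, so late samples may understate suppression.
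5. Stain for Annexin V and viability to assess death. In Th1 responses, add CXCR3, because poor homing also reduces tissue counts.
6. Interpret the organs jointly. Reduced dilution with lower counts across sites and unchanged apoptosis supports suppressed proliferation. A surplus of divided cells in the node with a deficit in spleen and tissue suggests retention. Node counts that climb with Tregs while control counts fall suggest delayed exit.

Retention is inferred from cell distributions, and the evidence is limited. Timing and effect size may differ with adjuvants, and polyclonal Tregs may have no effect at equal numbers. A reasonable, though unvalidated, check is to give both groups FTY720 daily from just before challenge. Confirm that the spleen is nearly free of divided responders. Any remaining proliferation deficit is unlikely to reflect egress.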